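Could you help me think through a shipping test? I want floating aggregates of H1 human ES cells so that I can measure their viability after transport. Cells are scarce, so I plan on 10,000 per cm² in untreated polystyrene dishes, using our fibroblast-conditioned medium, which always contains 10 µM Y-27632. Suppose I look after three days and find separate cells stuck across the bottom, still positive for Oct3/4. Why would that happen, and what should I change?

That is just what you should expect. Sparse H1 cells in conditioned medium with continuous Y-27632 attach to untreated polystyrene and self-renew, mostly as separate cells. The inhibitor does more than keep them alive, and you cannot count on the dish to keep them afloat.

Nobody knows why they attach. As for the spacing, junctions in colonies depend on Rho, ROCK and myosin II, and inhibiting ROCK loosens them. That probably helps, although the cells could instead simply survive singly and crawl apart. Seeing scattered, Oct3/4-positive cells would not distinguish those explanations.

Your present recipe is a good way to expand dispersed cells, provided you passage with trypsin-EDTA every 3–4 days. It won't supply your floating material. Changing only to brief inhibitor exposure or adding agitation gives no assured outcome either way.

If differentiating embryoid bodies suit the shipping test, build up your stock first. Then put about ten million cells into each untreated 10 cm dish, in unconditioned medium with no inhibitor.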